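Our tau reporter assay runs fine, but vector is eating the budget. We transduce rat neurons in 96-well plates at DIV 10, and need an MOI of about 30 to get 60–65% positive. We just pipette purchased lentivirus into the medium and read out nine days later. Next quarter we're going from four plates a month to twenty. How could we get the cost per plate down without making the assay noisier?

I'd first try adding hyaluronidase, or transducing earlier and in less medium. The enzyme loosens the matrix that appears to limit viral access by DIV 10, so it may give you the same coverage at a lower MOI. Neurons often need less lentivirus at DIV 2 to 4, and a smaller volume raises its concentration. A twofold or threefold saving is a reasonable target.

Run one pilot plate comparing DIV 3 and DIV 10, full and half volume, and MOIs of 3, 10 and 30, with four wells each. For half volume, leave about 50 µL overnight, then return the saved conditioned medium. Include an extra full-volume DIV 10 series with fresh bovine testicular hyaluronidase at 30 U/mL final (higher doses can be toxic), added with the virus and left for at least 48 hours. Keep the DIV 19 readout, and check that neither longer expression nor the enzyme changes tau signal or toxicity. If both do, stay at DIV 10 with reduced volume alone.

There are further savings worth pursuing:

- Get a bulk quote for one lot covering the quarter, which also removes lot variation. Freeze single-run aliquots and dispense from a master mix.
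- Price a vector core or in-house production if you have the plasmid. Either can be much cheaper, though every batch needs testing on neurons.
- Consider AAV if the dose stays high and your cassette fits within about 4.7 kb. It transduces neurons well, but means revalidating the assay.

Skip polybrene, since its neurotoxicity can add noise, and fill the perimeter wells with sterile water to limit evaporation. Before scaling up, run positive and negative controls in two independent cultures, and choose the cheapest condition that preserves your current Z′ and well-to-well CV.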